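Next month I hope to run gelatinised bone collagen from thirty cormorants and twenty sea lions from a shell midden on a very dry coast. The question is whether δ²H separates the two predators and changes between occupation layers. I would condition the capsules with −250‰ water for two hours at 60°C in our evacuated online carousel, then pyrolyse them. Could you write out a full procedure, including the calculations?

Most people would run that single water and correct with a published exchangeable fraction near 20%. Under your conditions, however, gelatinised archaeological collagen shows about 6%, generally within 5–10%. If a bone's true value were −50‰ and 6% exchanged, it would read −62‰, ignoring fractionation. Correcting with 20% would return −15‰, which is 35‰ too high. Add a second water and determine the fraction for every bone.

1. Weigh out two aliquots of 0.3–0.4 mg per bone, one for each batch. Load open keratin and caffeine standards and sealed reference waters alongside them.
2. Flush the carousel for at least 20 minutes at 200 mL/min, then evacuate it.
3. Equilibrate the first batch with your −250‰ water and the second with +830‰ water, each for two hours at 60°C.
4. Clear the remaining vapour and analyse without opening to air. Expect partners to differ by only around 65‰.
5. Work out f = (δheavy aliquot − δlight aliquot) / (1080α). Record the value you use for α, the fractionation factor between exchangeable hydrogen and water.
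6. For either aliquot, find δexchangeable = α(δwater + 1000) − 1000 from the water it received. Then calculate δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

The fraction obtained differs from one laboratory to another, so verify your setup before committing the collection. Put two or three of your collagens through these steps in replicate, then again with longer or hotter equilibration, leaving the final drying unchanged. If both f and corrected δ²H match within error, stay with the short protocol. If f increases, the first remedy to try is longer equilibration of samples and standards until it stops increasing.

Why the older figures are higher remains unsettled, but a result near 6% is no reason to discard a run. Correct each bone with its measured f, and compare species and layers using those values.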